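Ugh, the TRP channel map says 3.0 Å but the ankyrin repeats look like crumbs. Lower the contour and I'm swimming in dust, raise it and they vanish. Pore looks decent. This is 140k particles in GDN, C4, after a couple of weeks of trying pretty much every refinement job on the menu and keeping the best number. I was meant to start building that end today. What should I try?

Try the unsharpened map, low-pass filtered to 5 or 6 Å. Your ankyrin repeats are probably mobile and much less well resolved than the pore, so global sharpening shatters them. If helical tubes appear, use local resolution filtering and dock AlphaFold or homolog repeats as rigid bodies today, leaving off side chains.

Keeping the best number also favors tight masks and overfitting, so 3.0 Å may be optimistic. Run one fresh non-uniform refinement from a 30 Å filtered reference, with duplicates removed and a soft mask that includes all the repeats. Check that the corrected FSC falls cleanly to zero, and make that your baseline. If your best number came from 3D Flex, check its unmasked FSC too, since masking can hide overfitted noise. If that shows a high-frequency plateau or rise the baseline lacks, use the Flex map only for docking the repeats, filtered well short of that range, and refine against the baseline.

If the repeats stay smeared, they probably depart from C4. Symmetry expand to 560k subunits and classify without alignment, using four to eight classes at about 8 Å and a mask on one ankyrin arm. Locally refine the good classes in C1 with tight search limits, including some neighboring structure for signal. Don't globally refine expanded particles, because the copies can align onto each other and inflate the FSC.

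Judge the results by helix continuity. If no class improves, use 3D variability to look for continuous motion. A docked backbone is a perfectly respectable result for that end of a TRP channel.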